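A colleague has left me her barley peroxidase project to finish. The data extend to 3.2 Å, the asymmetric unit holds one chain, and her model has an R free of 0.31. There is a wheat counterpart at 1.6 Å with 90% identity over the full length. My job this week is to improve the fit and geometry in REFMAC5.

I will refine with MAKE HYDROGEN NO and automatic X-ray weighting. Riding hydrogens tempt me because they need no extra parameters, but in REFMAC5 at worse than 3 Å they usually leave R free about half a point higher. First I will run 40 cycles restrained to the wheat structure through ProSMART, with jelly-body restraints off. Then I will drop those restraints and run 20 jelly-body cycles at sigma 0.01. Separating the stages lets me borrow the wheat geometry and then relax into the barley data.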